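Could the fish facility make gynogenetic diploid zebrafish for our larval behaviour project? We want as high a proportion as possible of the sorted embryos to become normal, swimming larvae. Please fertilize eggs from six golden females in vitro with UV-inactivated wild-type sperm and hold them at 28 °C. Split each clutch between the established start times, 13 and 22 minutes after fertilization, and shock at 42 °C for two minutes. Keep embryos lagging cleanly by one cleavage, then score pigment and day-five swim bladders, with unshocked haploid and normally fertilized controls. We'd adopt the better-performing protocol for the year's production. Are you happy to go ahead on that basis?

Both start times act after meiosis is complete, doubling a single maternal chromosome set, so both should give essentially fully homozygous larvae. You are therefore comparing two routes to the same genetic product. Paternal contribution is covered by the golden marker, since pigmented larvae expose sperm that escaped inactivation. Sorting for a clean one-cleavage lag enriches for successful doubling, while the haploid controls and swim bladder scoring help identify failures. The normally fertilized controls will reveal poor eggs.

As a comparison of those two protocols, the design is sound. There is a further fact about timing that nobody could infer from your proposal, because it comes purely from trying other starts. At 28 °C, a shock beginning at about 18 minutes can leave more of the sorted embryos healthy than shocks near either established time. This tolerant period lasts only about two minutes, between pronuclear fusion and the start of mitosis, and why it exists is not understood. A clean cleavage lag does not reveal whether an embryo has tolerated the heat. The larval advantage rests on limited evidence and does not establish a higher yield per egg, so it needs checking in our hands.

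We are happy to go ahead if each clutch is split among starts at 13, 16, 18, 20 and 22 minutes, all at 42 °C for two minutes. The starts on either side of 18 allow for our embryos running slightly fast or slow. We will compare normal, golden larvae with inflated swim bladders per sorted embryo on day five, within mothers, and adopt the best start for the year.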